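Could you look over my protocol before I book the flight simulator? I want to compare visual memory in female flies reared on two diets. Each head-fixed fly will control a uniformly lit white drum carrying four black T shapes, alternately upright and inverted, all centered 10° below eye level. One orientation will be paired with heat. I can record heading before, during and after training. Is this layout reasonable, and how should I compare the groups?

How much pattern elevation matters for a fly's memory score depends on the background. On black, patterns at or below eye level can give almost no memory despite good heat avoidance, and they should start 10–20° above the eye's equator. Your drum is white, so that advice does not carry over. On white, flies fixate well somewhat below eye level, and there is no established memory benefit from raising the patterns. Keep your layout.

Mount the heads consistently, and run your usual pretest, training and heat-off test. Punish the upright T in half of each diet group and the inverted T in the other half, so that spontaneous preferences balance out. Match the flies for age, interleave the diets within each day, and code the vials so that the operator is blind to diet.

For each fly, calculate (safe time − punished time)/total time during the heat-off test. Test each group against zero to establish memory. Then compare the diets directly with a Mann-Whitney test, and report the difference with a confidence interval.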